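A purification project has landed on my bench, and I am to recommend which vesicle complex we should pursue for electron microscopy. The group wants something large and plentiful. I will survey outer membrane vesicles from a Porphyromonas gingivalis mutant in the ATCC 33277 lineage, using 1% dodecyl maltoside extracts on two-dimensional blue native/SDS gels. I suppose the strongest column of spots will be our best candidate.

That ranking only works if the complexes resolve. With extract taken straight from the solubilisation tube, I should expect most proteins to be spread along the native lane. The most plentiful complex might never appear as a column, and I could commit months of purification to a lesser one simply because it was visible.

So the survey needs washed material. A single pass is known to improve resolution a good deal with this lineage. I'll chill the extract, dilute it about ten times with native sample buffer containing 0.5% dodecyl maltoside, and concentrate it to its former volume over a 100 kDa membrane. A cold spin near 3,000 × g is my starting setting.

Since I'm judging abundance, losses matter too. I'll redo the protein assay and save the filtrate to check for promising candidates. Coomassie G-250 goes in at the last moment, at 0.5 µl of 5% stock for every 20 µl.

I'll make my recommendation from the strong, aligned spots in the washed sample.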